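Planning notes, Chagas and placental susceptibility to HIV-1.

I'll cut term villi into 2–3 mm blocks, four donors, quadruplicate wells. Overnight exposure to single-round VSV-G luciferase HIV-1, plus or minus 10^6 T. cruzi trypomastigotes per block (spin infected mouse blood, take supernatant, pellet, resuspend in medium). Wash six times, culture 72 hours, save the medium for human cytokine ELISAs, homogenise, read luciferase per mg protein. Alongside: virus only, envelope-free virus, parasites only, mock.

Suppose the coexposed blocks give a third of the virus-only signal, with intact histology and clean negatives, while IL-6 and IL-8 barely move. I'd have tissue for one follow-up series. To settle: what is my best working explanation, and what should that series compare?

A single-round VSV-G reporter measures entry through to proviral expression, so the decrease cannot reflect reduced spread or competition for CD4 and CCR5. Flat IL-6 and IL-8 argue against broad inflammation, without excluding other mediators.

Mouse blood carryover deserves consideration. The first spin should remove most white cells, although platelets can follow the parasites in quantity. To explain the result, these contaminants would have to remove two thirds of the signal in human tissue. Mouse interferons act poorly on human cells, and platelet chemokines that block HIV envelope-mediated entry should not block VSV-G. Other platelet effects remain possible but are less likely than an effect of a million invasive parasites.

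Loss of viable cells could also lower luciferase, but killing on that scale fits poorly with intact histology and sustained cytokine output. Finally, because virus and parasites share the overnight incubation, parasites could bind or damage virions before entry. Staggering the exposures would test this.

The best working explanation is that T. cruzi or its products reduce early infection or reporter expression in the villi. The follow-up should compare, within each donor, virus alone, simultaneous live parasites, filtered parasite-conditioned medium, parasites added after virus washout, and identically processed uninfected mouse blood. Inhibition by conditioned medium would indicate a soluble factor, while inhibition after washout would place the effect in the tissue after entry. The blood preparation will probably resemble virus alone. Any conclusion applies to this reporter and does not establish reduced transmission of native HIV-1.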